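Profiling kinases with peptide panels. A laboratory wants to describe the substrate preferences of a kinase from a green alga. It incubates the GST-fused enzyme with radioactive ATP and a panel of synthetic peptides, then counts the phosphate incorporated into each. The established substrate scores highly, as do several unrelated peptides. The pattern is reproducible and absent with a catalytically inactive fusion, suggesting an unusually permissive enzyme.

This profile describes the fusion preparation, whose substrate range may exceed the kinase's own. Neither control separates the two, since tag-enabled activity can leave the established reaction unchanged and also requires a working active site.

Before assigning preferences, cleave a portion, remove GST and protease, and repeat the panel beside mock-treated enzyme under equimolar, linear conditions. Express each background-corrected signal as a fraction of the established substrate's. Credit the kinase with peptides whose fractions persist, and list those selectively lost as dependent on the tagged preparation. How commonly tags distort specificity is unknown.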